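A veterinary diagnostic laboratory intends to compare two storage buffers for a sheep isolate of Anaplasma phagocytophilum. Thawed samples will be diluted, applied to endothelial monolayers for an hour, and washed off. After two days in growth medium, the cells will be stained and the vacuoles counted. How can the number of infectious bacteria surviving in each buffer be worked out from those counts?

Treating every two-day vacuole as one surviving bacterium could misstate both titers. Let N be the vacuoles founded by the inoculum, E those that have emptied, and S those founded by released progeny. The observed count is:

C = N − E + S.

The titer requires N, and C alone cannot reveal E or S. Emptying and reseeding can occur within a day in Anaplasma cultures, but the schedule for this isolate is unknown.

To aim for E = S = 0, find when infectious progeny first reach the medium, and try 105 µM chloramphenicol from about two hours earlier until fixation. Test this in sparsely infected, matched wells. One set fixed at drug addition estimates N. Treated and vehicle sets fixed at counting time give two values of C.

If only the treated value equals N, retain the drug. If both do and no vacuoles have emptied, leave it out. Losses or secondary clusters despite treatment call for checking the drug and dosing sooner. If testing is impossible, use the drug.

With C standing for N, calculate each buffer's titer as mean C per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in mL.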